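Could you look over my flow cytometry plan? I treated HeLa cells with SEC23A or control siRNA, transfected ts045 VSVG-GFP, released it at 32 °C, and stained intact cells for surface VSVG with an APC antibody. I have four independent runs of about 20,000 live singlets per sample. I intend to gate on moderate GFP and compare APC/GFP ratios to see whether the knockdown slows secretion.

Widen that gate to include the brightest healthy cells that remain on scale. SEC23B probably covers modest cargo loads, so inhibition may be only about 10% in your gate but about 30% above it. Those figures rest on limited evidence, so plot transport against GFP yourself.

Within each run, call the top fifth of GFP-positive controls high, split the remainder into low and medium, and apply those gates to both samples. Using background-corrected APC/GFP, calculate R = knockdown median / control median per gate. Report all three separately, and make log R in the high gate, tested against zero across runs, your main comparison.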